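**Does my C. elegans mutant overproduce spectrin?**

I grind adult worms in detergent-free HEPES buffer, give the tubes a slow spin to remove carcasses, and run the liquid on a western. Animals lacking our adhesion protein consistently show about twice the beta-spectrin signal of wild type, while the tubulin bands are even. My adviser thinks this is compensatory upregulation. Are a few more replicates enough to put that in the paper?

**Best answer**

Replicating and normalizing to tubulin is standard, but neither accounts for spectrin discarded with the carcasses. Without detergent, even 1,000 rpm can bring down a large share of a membrane-bound protein. If your mutant anchors spectrin poorly, more may stay in the liquid, doubling the band without any extra protein.

The deciding experiment is an uncleared blot. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, and run about 25 worms' worth per lane.

Alongside it, grind matched worms equally thoroughly, reserve some input, and do your slow spin. Bring each pellet up to its supernatant's volume, boil everything in sample buffer, and load by equal volume rather than protein mass. The pellet and supernatant signals, P and S, should add up to roughly the input. Compare P/(P + S) between strains in independent preparations.

If that share drops while the total holds steady, spectrin has redistributed, and imaging with a membrane marker comes next. Claim an increase only if the uncleared signal rises.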